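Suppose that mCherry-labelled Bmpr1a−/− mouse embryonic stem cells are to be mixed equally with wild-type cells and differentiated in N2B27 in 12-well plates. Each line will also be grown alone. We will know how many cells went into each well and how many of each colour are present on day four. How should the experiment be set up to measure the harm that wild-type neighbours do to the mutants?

Let N be the total seeded per well. A monoculture ending with M mutants has expanded by M/N, which reflects their own division and death. A coculture starts with N/2 mutants, so one ending with C has expanded by 2C/N. This includes the effect of their neighbours.

Dividing the second expansion by the first gives R = 2C/M. Elimination pushes R below one.

It is tempting to raise N to strengthen the signal. However, wild-type cells eliminate these mutants less effectively as density rises, which moves R towards one. A single crowded condition therefore cannot distinguish absent competition from hidden competition.

It follows that N should start low. A total of 80,000, or 40,000 of each genotype, works, although it is not a proven optimum. Because the density trend varies between laboratories, measure R yourself at totals of 40,000, 80,000, 160,000 and 320,000, using triplicates, matched monocultures and identical daily feeding. This reveals any dependence on density without identifying its cause.

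If R rises with N, choose a low N with healthy monocultures. If R stays low, keep 80,000.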